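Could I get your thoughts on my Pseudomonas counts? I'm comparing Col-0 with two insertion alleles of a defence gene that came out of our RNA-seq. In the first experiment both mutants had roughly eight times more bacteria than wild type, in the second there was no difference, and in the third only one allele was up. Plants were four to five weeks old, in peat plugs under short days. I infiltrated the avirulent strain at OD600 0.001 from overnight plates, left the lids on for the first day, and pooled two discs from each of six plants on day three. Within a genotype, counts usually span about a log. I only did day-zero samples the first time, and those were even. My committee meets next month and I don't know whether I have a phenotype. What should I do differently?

You may have a phenotype, but these three runs don't settle it. Two alleles rising together is encouraging, while a one-log spread among six plants means a modest effect could easily come and go. I'd run two or three larger, tightly matched experiments, sowing now in weekly batches if you have no plants coming on.

The likeliest trouble is variation in the plants and their water status. Peat plugs dry unevenly, and humidity strongly affects bacterial growth. Use a single age, randomise genotypes within trays and bottom-water the day before. Infiltrate three comparable, fully expanded leaves at the same time of morning, and let the water-soaking clear before the lids go on. I'd then leave them on for all three days, so that room humidity matters less.

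Next is sampling noise. Go to twelve plants per genotype, pool four discs across the infiltrated leaves, grind thoroughly and treat each plant as one replicate. Plate duplicate dilution series from a few extracts. If they disagree by more than about twofold, fix the mixing and pipetting first.

Inoculum is a less likely cause, since the genotypes share it. Your dose is sensible, but streak from glycerol onto selection for each run and take day-zero counts from three or four plants per genotype. Include a known susceptible control, such as rps2 for avrRpt2 or eds1-2 for avrRps4. If that separates cleanly and your mutants repeatedly don't, any effect with this strain is small. In that case, try virulent DC3000 at OD600 0.0002, because strong effector-triggered resistance can mask a basal defect. If the alleles keep disagreeing, recheck homozygosity and look for residual transcript on both sides of each insertion.

For the committee, plot every plant's log count by experiment, and analyse all runs together with experiment as a block, including the negative one. An estimated difference and confidence interval for each allele, plus one improved repeat, would be a perfectly respectable update.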